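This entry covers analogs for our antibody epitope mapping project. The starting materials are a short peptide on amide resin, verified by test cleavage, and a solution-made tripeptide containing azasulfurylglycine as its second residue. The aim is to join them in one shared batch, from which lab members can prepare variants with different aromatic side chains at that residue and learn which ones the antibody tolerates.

1. Start from the Alloc-protected tert-butyl ester, because Alloc survives both piperidine and alkylation.
2. **Block the hydrazide nitrogen bonded to sulfur with Fmoc.** Left unsubstituted, the fragment can break during activation, making a two-residue deletion the major product. Use Fmoc-OSu (1.2 equivalents) with sodium carbonate (1.4 equivalents) in aqueous dioxane (0 °C for 1 hour, then ambient temperature for 18), and chromatograph.
3. Apply 1:1 TFA/dichloromethane for 90 minutes to unmask the carboxyl group.
4. Shake the resin with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap with acetic anhydride now, while Fmoc shields the alkylation site.
5. Examine a test cleavage by LC-MS, since deletion also gives a negative Kaiser test. Deleted chains retain Alloc and fall below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass. Check every new sequence, as precedent is limited.
6. Reopen the site with 20% piperidine/DMF, twice for 30 minutes.
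7. Introduce the side chain with arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each, DMF, 18 hours). Reanalyze before repeating, because dialkylation competes.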